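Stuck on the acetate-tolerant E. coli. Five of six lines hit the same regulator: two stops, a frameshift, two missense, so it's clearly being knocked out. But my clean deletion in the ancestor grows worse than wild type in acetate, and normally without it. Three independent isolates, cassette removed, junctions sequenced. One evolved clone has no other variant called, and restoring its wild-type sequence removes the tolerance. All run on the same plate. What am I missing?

You're assuming that stops and a frameshift must act like a deletion. Your reversion supports the gene, but disruptive alleles can help where deleting it hurts. Your deletion may remove something the point mutations leave intact, such as a neighbour's promoter, an overlapping gene or a small RNA. The scar could also be polar, even with the cassette gone.

The quickest decisive test is to put one evolved stop and one missense separately into the ancestor, scarlessly, and compare them in acetate with the ancestor, evolved clones and deletion. Alongside, complement both the deletion and the evolved clone with the wild-type gene on a low-copy plasmid under its own promoter, including empty-vector controls. If the stop confers tolerance and complementation reverses it, while the complemented deletion stays sick, the deletion has a side effect. Check neighbouring transcripts by RT-qPCR in acetate and work with the rebuilt alleles.

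The other possibility is that the evolved alleles aren't nulls. Map them onto the protein: late truncations or a consistently spared domain would suggest that partial activity helps while complete loss hurts, though even early stops may leave some function. In that case, the wild-type plasmid should repair the deletion's defect, and an evolved allele should make it tolerant, so include that construct too.

If the rebuilt alleles give no tolerance, look for an uncalled partner mutation, since your reversion shows necessity but not sufficiency. Run the reads through breseq for IS insertions and new junctions, inspect coverage for amplifications, and use long reads if that is inconclusive.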